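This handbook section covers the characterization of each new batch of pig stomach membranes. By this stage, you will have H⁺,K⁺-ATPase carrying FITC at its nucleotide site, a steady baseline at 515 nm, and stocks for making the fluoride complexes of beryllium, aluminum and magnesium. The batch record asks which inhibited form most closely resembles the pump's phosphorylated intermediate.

1. Omit aluminum fluoride from the fluorescence runs, because its apparently nonspecific quenching can bury real changes of roughly 8%. Unlabeled and fluoride-free blanks cannot expose this, since each lacks either dye or complex.
2. Record true E2P using 5 mM MgCl₂ and 5 mM phosphate, because resemblance needs a standard.
3. Run 1 mM BeSO₄ with 4 mM NaF, then 5 mM MgCl₂ with 10 mM NaF, using fresh cuvettes because inhibition persists.
4. Compare signed percentage changes with the standard, since direction matters.
5. Characterize the aluminum state by radiolabeled antagonist binding, which needs no dye.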